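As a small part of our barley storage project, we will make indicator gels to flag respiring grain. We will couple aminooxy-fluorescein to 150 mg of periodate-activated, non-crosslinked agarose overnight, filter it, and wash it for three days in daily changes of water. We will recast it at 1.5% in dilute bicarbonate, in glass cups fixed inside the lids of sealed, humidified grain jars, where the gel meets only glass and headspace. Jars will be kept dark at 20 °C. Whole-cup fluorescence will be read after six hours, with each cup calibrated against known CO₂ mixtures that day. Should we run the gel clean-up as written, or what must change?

Our reading is the total fluorescence of a cup, and we want it to tell us whether the grain is producing CO₂. In between, gas dissolves in the gel, lowers the pH of the bicarbonate and dims the fluorescein. The clean-up matters only if something left behind changes that relationship between calibration and measurement.

The obvious candidate is uncoupled dye, since three changes of water may not remove it all. Our signal would then pool bound and free fluorescein, which may differ slightly in brightness and pKa. But both respond to pH, and neither has anywhere to go. The gel touches no liquid that could extract dye, fluorescein is not volatile, and diffusion within the cup leaves the total unchanged. Each cup's calibration therefore describes whatever mixture it holds. Agarose offers periodate few sites, so loading may be modest, but we need little dye and are making no claim about coupling yield.

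Could leftover reagents shift the pH instead? Periodate, iodate and buffer salts are small and soluble, so filtration and three days of washing should remove most of them from just 150 mg of agarose. Any small, stable offset is absorbed by the calibration. Oxime hydrolysis should be negligible over six hours near neutral pH, and would only release dye into the same cup.

That leaves changes during the exposure itself. Drying would concentrate the bicarbonate, but our jars are sealed and humidified. Darkness prevents bleaching, and holding 20 °C keeps CO₂ solubility steady. Six hours is also reasonable for gas to equilibrate through a few millimetres of gel, particularly when we only want a flag.

We should run the clean-up as written. We can be confident it is sufficient for these cups, because any remaining free dye stays in the measured volume and is included in that day's calibration.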